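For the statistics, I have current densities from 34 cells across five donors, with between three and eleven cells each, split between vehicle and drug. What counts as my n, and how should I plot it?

Your n is five donors, because cells from one person are not independent replicates. Report both numbers, as “34 cells from five donors”, with the cell counts for each condition.

Assuming every donor contributed to both conditions, I would average the vehicle cells and drug cells separately within each donor, then run a paired t test on the five pairs. Give the mean difference and its 95% confidence interval. If scatter grows with current size, analyse the logarithms of the magnitudes and report a fold change. Avoid the Wilcoxon test here, since five pairs cannot give a two-sided p below 0.0625.

A mixed model is a good alternative, particularly if a donor lacks one condition or some means rest on a single cell. Use treatment as a fixed effect, with random effects for donor and donor by treatment. Five donors may be too few to fit it reliably, so choose your main analysis before comparing p values.

For the figure, show every cell as a small, faint dot in vehicle and drug columns, coloured by donor. Overlay the donor means as larger symbols and join each pair with a line. This is often called a SuperPlot, and it shows at a glance whether the donors respond consistently. State in the legend which values were tested.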